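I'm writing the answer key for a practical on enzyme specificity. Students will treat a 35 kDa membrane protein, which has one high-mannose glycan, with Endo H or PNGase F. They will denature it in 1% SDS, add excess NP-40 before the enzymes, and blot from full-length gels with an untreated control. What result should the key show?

SDS inhibition of PNGase F would be most people's worry, but your NP-40 takes care of that.

I would think instead about rounding two nearly equal products to one answer. A gel sorts by charge, shape and bound detergent along with weight, so it may preserve a distinction that you have rounded away. Your products differ by the GlcNAc that Endo H leaves attached, and a key showing them level could penalise the students with the best gels.

That 0.2 kDa remnant can put the Endo H band visibly above the PNGase F band, probably for reasons beyond its mass. Draft the key with a clear drop from untreated to Endo H, then a slight one to PNGase F. As this is known from just one protein, rehearse with complete digests in adjoining lanes, lightly and evenly loaded. Have the class use that layout too, and give credit for reading a repeatable gap as single-sugar resolution, and level bands as a gel that lacks it.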